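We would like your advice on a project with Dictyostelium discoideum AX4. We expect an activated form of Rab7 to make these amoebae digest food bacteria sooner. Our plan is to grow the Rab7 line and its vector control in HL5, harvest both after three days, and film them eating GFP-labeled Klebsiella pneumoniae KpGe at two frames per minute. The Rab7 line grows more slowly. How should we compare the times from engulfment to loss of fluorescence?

A quick comparison could credit Rab7 with a difference that comes from unequal cultures. In strain DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL, ingested KpGe lose fluorescence with a half-life near 15 minutes, against the few minutes expected of sparse cultures. Crowding is the probable reason, but whether AX4 responds alike is unsettled. If it does, your denser control would look sluggish, so seed the lines to reach equal densities and count them at harvest.

A very fast control could also conceal a real gain. Begin by filming control cultures at about 7 × 10⁵ and 3 × 10⁶/mL on one day, with equal amoeba numbers and one bacterial suspension. Time about 30 bacteria per culture, count uptake per amoeba, and repeat once.

Keep sparse cultures if they are already slow. Choose dense ones if they alone are slow and still feed well. If both are fast, or dense cells eat poorly, try sparse cells with closer frames and more events. Then compare the two lines at that single density.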